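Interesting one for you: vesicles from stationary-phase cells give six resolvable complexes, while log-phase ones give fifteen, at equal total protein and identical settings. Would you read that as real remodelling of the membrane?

Not yet. Remodelling is plausible, but the number of resolvable complexes also depends on how well each sample sprays and releases protein. Stationary-phase cells often have altered lipids and tougher envelopes, and equal total protein doesn't guarantee equal membrane protein.

The quickest check is to run a 1:1 mixture beside each sample diluted twofold. If the log-phase complexes fade much more in the mixture, suppression is contributing. If they survive, try an activation ramp on the stationary sample to look for poorly released complexes.

Then compare at least three independent cultures per phase by quantitative proteomics and blue native PAGE. Fewer subunits would support changed abundance, while unchanged subunits with missing bands would suggest altered assembly. If both look unchanged, your nine missing complexes are probably a detection effect.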